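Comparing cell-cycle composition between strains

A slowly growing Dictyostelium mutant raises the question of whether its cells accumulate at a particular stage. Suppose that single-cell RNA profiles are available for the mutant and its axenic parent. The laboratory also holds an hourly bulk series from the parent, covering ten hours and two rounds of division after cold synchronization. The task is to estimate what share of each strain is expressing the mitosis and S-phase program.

Define the scoring genes by contrasting the lead-up to the second division, about 5–7 hours after release, with the growth phase at about 3 hours. Exclude hours 0–2, and accept a gene only if it peaks in the later window and is significantly higher there.

The first division is tempting because more cells divide together. However, it reproduces normal M/S expression poorly, and ribosomal protein transcripts are at their height by hour 3. M/S transcripts also run ahead of division itself. A contrast centered on the first wave can therefore turn an excess of growing G2 cells into an apparent excess of dividing ones.

Support for the exact hours is slight. Verify that markers of the parent's cytokinesis-rich single-cell cluster peak in the chosen window, and seek independent confirmation with a PCNA reporter.

Then score both strains on one scale with one threshold. Roughly 30% of normal cells may score highly, probably because late G2 is included. A larger mutant fraction need not mean more division, since stalled cells may also express these genes.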